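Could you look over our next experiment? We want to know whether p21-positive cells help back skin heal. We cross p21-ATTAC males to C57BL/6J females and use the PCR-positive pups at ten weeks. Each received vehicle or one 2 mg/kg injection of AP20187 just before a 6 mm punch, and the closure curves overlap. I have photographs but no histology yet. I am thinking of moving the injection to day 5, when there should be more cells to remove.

A closure curve can reveal a role for these cells only if the drug killed them. Your cross makes every carrier heterozygous, and one copy probably supplies too little caspase at a dose that can delay healing in homozygotes. Your result is therefore inconclusive.

Change the genotype first. Intercross carriers, expecting one quarter homozygotes, and identify them with an assay that distinguishes the inserted from the empty locus. Repeat your regimen with homozygotes in both arms, ideally alongside heterozygotes, and add drug-treated wild types.

Keep injecting just before the punch. Wound edges make p21 from stored mRNA as early as 90 minutes after injury, and the cells matter most early, so day 5 would probably be too late.

Compare wound area, normalized to day 0, over days 1–3. At 24 hours, stain extra animals for p21 protein, counting dermis and epidermis separately because surviving keratinocytes can hide dermal loss.

The dosage evidence is thin and results vary between labs, so let those counts decide which genotype is usable.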